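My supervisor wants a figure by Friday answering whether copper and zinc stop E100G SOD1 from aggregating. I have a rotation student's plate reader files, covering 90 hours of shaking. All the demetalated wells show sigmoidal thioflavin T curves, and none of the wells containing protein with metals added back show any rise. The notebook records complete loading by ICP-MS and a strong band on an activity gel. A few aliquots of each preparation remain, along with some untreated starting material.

I'm tempted to call this finished, but neither check examines cysteines. Copper could have oxidized them for good while producing a perfectly active enzyme.

The untreated material lets me bypass that step, so I'll measure its metals and start a plate today. It gets untreated, demetalated, reloaded and re-stripped protein, shaken with Teflon beads at 37 °C in 0.1 M TCEP at pH 7. If untreated protein aggregates and reloaded protein doesn't, "complete protection" is suspect.

While that runs, I'll tag thiols with 3 mM fresh 5 kDa maleimide-PEG, using 0.5 mg/ml protein in 1% SDS, pH 7, at 37 °C for three hours. Fewer upward steps on SDS-PAGE than in untreated protein would mean lost thiols. I'd follow up with intact mass, seeking +32 or +48 Da, and relabel after reducing and desalting.

My figure credits the metals only if thiols survive and re-stripping brings aggregation back. Otherwise it shows untreated against demetalated protein, with measured occupancies. I couldn't blame oxidation outright, since the reloaded sample probably also carries more copper.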